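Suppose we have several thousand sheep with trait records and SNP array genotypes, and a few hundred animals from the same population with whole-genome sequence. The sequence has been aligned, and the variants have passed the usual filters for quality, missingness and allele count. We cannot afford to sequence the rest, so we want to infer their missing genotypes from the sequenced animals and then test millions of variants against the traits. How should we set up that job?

You might submit every variant that passed. But those filters judge variants singly, and they miss stretches where sequence variants are unusually dense and array markers sparse. Such stretches probably reflect duplications, assembly errors or extreme polymorphism, with too few markers to tell haplotypes apart. A few megabases like this can make FImpute abort a whole chromosome, and they impute poorly even when it finishes.

So first, before building inputs, count sequence variants and array markers in non-overlapping 1-Mb windows. Flag windows short of markers, especially those with excess variants. There is no validated cutoff, so compare against the chromosome's median.

Second, deal with known regions. For FImpute 2.2 on OAR 3.1, remove 70–74 Mb of chromosome 10 from the reference, targets and map, and renumber the marker indices. Keep but flag the major histocompatibility complex, at about 25–28 Mb on chromosome 20. Expect weak patches on chromosomes 4, 7, 14 and 21 and at chromosome ends. These positions belong to that assembly alone, and evidence for the crash is limited, so screen your own data.

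Third, if another chromosome aborts, remove its most extreme flagged block and rerun before blaming memory.

Fourth, run five-fold cross-validation. Withhold each fifth of the sequenced target-breed animals from the reference, mask them to array density and impute them. Plot the mean correlation between true and imputed genotypes per megabase, because chromosome averages conceal local failures. Distrust associations in windows below about 0.7, and report excluded intervals as untested.

Finally, consider Eagle followed by Minimac3. It costs more computation, but is likelier to finish, and its dosages are slightly more accurate. Bad regions stay bad, so start by keeping R² above 0.4, and calibrate by plotting cross-validated accuracy against binned R². You may lose a third of intergenic and two thirds of missense variants, so inspect the discards when seeking causal mutations.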